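A hydroponic nutrient budget is meant to tell growers what their plants consume. For manganese, counting everything lost from solution gives far too high an answer, because much goes elsewhere, perhaps into precipitates. The dependable approach is to analyze the plant tissues themselves.

Staining with DNase I is meant to map unpolymerized actin, but filament ends and mitochondria bind the probe as well. Microscopists estimate their contribution by removing soluble actin from sister cells and seeing what still stains. Both fields need a second, more selective measurement to learn how much of a total is really the target.

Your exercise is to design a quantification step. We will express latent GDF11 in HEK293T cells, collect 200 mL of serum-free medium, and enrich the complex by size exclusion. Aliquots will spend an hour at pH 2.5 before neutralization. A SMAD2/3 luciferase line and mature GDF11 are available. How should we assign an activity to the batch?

A good solution notices that the available signal has more than one possible source. Converting all of it into one substance would give that substance the others' share. Luminescence here is like total staining or total manganese loss, since the reporter also answers to TGFβ and activins, and the pool retains host proteins. Acid can raise activity in such pools without expressed ligand. The source is unidentified, although latent TGFβ is a candidate. An untreated control, a dose response and a standard curve could all look satisfactory while the batch was overrated.

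As the microscopists do, take away the target and examine what remains, here by selective inhibition. Run non-saturating dilutions with and without 100 nM GASP1, checking that it silences a similar dose of standard. Because the curve is nonlinear, convert to GDF11 equivalents first, then subtract and multiply by the dilution factor. Assign only this blocked activity to the batch. The remainder should approximate an empty-vector preparation purified and acidified in the same way. For confirmation, add unacidified complex to reporter cells transfected the day before with the activating protease TLL2, including mock, GASP1 and no-TLL2 controls.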